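A fungal geneticist would naturally assume that a strain with a switchable gene is normal until the gene is switched off. Yet it can be partly defective already, possibly through losing native regulation, so switching reveals only part of the gene's role.

Likewise, implanting a brainstem cannula and infusing vehicle can nearly abolish a narcoleptic mouse's sudden arrests of movement, possibly through stress. A drug that prevents arrests then has little left to prevent. Both controls have done some of the treatment's work.

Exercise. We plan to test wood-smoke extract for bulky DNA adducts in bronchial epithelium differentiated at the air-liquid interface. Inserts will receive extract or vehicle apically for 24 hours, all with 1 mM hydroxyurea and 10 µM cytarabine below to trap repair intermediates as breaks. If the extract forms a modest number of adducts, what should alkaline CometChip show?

Solution. This control also receives an active intervention, and whatever signal that produces uses up range. The inhibitors correspond to the gene switch or cannula, so expect damaged controls and a narrowed difference that could make the extract look harmless.

For unknown reasons, differentiated cultures tolerate less trapping than monolayers. Titrate hydroxyurea downward at a 100:1 ratio to cytarabine, centring on 0.25 mM and 2.5 µM and including zero. That pair still reveals apical benzo[a]pyrene from about 0.57 µg/cm². Test the extract at a level that detects this standard while keeping controls near 20% tail DNA.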